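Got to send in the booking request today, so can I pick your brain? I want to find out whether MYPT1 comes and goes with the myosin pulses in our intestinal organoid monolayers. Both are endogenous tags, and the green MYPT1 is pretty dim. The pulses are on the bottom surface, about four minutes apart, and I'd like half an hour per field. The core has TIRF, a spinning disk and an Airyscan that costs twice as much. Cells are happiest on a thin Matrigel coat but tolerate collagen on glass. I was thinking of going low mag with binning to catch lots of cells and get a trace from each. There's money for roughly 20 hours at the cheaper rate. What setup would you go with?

I'd book TIRF with a 60x or 100x TIRF objective and grow the cells on thin collagen on #1.5 glass. Its low background suits dim basal MYPT1, whereas Matrigel can lift cells out of range. Skip low magnification, which usually collects less light, and measure small patches. MYPT1 may gather at pulses from the rest of the basal surface, so one trace per cell could look flat as gains and losses cancel.

1. Book a three-hour pilot split between TIRF and the spinning disk. Bring both coatings to check that pulsing is similar, plus untagged cells to judge autofluorescence.
2. Image both channels every 15 seconds for 30 minutes at 37°C with CO2 and focus lock. Start MYPT1 at 200 to 500 ms on low power. Binning 2x2 is fine if pixels stay around 0.2 µm.
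3. Book three five-hour sessions on independent cultures, leaving two hours spare. Cycle through three or four positions to get more cells.
4. Measure both channels in roughly 2 µm patches centered on myosin pulses, then align on the myosin peaks and average. MYPT1 may not redistribute in your cells, so compare with the whole basal mean. Cycling only in the patches suggests redistribution, while cycling in both suggests net recruitment.

Switch to the spinning disk at 60x if the pulses need Matrigel or sit above the TIRF field, and ask today for the hours to be transferable. Airyscan would halve your time for resolution you don't need.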